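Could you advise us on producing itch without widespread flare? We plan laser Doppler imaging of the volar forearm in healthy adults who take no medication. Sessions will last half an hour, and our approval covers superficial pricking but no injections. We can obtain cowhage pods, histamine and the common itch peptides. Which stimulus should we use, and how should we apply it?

Antihistamines hiding a flare would be the usual worry, but your volunteers take no medicines.

You will be choosing an agent for a response that it fails to produce. Such selectivity can vanish when a different delivery route exposes different nerve endings. Cowhage is an example: injected extract produces about 14 cm² of flare, probably by reaching deeper mechano-insensitive C-fibres. People who need injections should therefore use β-alanine or low-dose BAM8-22.

That problem requires the agent to be injected, however, and your approval excludes this. On its own spicules, cowhage causes itch with only about 1 cm² of local vasodilation, and healthy forearm skin is just where this is established.

Go ahead with cowhage spicules in the ordinary way. Take a baseline scan, apply them to a small patch, and scan again at 1.5 and 3.5 minutes. Collect itch and pain ratings every 10 seconds for six minutes.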